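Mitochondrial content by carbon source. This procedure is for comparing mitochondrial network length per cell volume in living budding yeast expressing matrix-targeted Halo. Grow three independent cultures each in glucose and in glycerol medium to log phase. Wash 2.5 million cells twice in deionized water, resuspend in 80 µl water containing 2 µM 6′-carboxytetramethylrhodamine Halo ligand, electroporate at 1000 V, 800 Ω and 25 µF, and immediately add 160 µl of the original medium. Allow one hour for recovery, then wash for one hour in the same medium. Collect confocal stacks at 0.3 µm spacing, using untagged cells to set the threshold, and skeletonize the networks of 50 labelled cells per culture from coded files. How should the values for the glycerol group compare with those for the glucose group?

Let's follow a glycerol-grown cell, which starts out respiring with an extensive, branched network, while its glucose-repressed counterpart has a few sparse tubules. We wash both in water, so they spend some minutes without carbon. Their walls handle the osmotic drop, and that is far too brief to build or remove much mitochondrial material.

Then we pulse them. The membrane opens, ligand enters, ions leak, and the tubules may fragment. Could we end up measuring injury? To erase the comparison, that damage would have to persist and remove roughly half or more of the glycerol cell's measurable network. But our cell immediately gets its own carbon source back, at two-thirds strength, followed by an hour's recovery and an hour's wash. Fusion can rejoin tubules within tens of minutes, and the ligand stays covalently bound whatever the membrane potential does.

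Might the glucose cell exhaust its sugar and derepress while waiting? Assuming the usual 2% medium, we supply about 3 mg, and 2.5 million cells consume roughly a tenth or two of a milligram per hour. It stays repressed.

So we image recovered cells that still reflect their carbon source. We should see clearly greater network length per cell volume in glycerol, roughly two- to threefold, with more branching.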